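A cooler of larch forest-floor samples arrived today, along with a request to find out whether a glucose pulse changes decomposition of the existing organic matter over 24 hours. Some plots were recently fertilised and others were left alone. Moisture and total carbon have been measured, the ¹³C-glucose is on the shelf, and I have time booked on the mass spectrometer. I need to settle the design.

Most people would partition the CO₂ and call any fall in the native share slower decomposition. But microbes can change fuel while continuing to break down organic matter for nitrogen, so I could end up with the wrong sign. Tracking ammonium concentration would not rescue me, since rapid uptake can cancel rapid release.

I will therefore pair every gas jar, controls included, with three equally moist jars for ¹⁵N pool dilution. Each gets its glucose or water and about 3 mg N/kg of 99 atom% ¹⁵NH₄Cl. I will extract one in 1 M KCl straight away, another at 4 hours and the last at 24. Writing M for ammonium-N per soil mass, E for its atom% excess and t for time, I get gross mineralisation from [(M₀ − Mₜ)/t] × ln(E₀/Eₜ)/ln(M₀/Mₜ).

My table will show glucose minus control for carbon and nitrogen side by side. Wherever carbon falls and nitrogen rises, I will write "decoupled", with faster decomposition possible but unproven. Fresh fertiliser may mute the nitrogen response. Support for that is slight, so I will examine those plots separately.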